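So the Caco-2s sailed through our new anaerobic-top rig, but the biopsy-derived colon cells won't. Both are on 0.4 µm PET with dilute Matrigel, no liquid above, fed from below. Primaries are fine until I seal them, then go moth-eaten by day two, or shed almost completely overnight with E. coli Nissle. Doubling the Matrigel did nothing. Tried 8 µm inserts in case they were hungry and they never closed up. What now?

My best bet is the support. Primaries on Matrigel-coated 0.4 µm PET can fail once sealed, even where Caco-2s cope, and they struggle to bridge 8 µm pores.

1. Keep the 8 µm PET, but add a thin, dried collagen I film. It covers the pores and may soften the surface and spread nutrients, though the mechanism is unproven. Treat loose membrane with plasma (5 minutes), 5% aqueous APTES (an hour, then wash) and 1% glutaraldehyde (30 minutes), then air-dry. Gel 200 µL of neutralised 1 mg/mL collagen in a 12 mm mould for 30 minutes at 37 °C. Dry at 40 °C for at least five hours, rinse, tape to an oxygen-impermeable insert, disinfect and coat with 1% Matrigel.

2. Check for drying or pressure from the rig. Seal a set with air on top. If those fail too, humidify the gas, reduce flow and vent the chamber.

3. Rein in Nissle, which grows to enormous numbers overnight. Start with 1,000 to 10,000 CFU in 50 to 100 µL of buffered medium for four to six hours, and plate endpoint counts.

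For each donor, run old and new membranes under air and anoxia for 48 hours without bacteria, scoring TEER and whole-insert coverage. If the film holds, move on to Nissle for a day or two at most. Keep bacteria-free controls, since this support can raise baseline IL-8.

Otherwise, try high-density 0.4 µm PET, polycarbonate or collagen-coated PTFE, rocking with the basal side open to incubator air. If nothing holds, allow 1 to 2% oxygen above, which Nissle tolerates happily.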